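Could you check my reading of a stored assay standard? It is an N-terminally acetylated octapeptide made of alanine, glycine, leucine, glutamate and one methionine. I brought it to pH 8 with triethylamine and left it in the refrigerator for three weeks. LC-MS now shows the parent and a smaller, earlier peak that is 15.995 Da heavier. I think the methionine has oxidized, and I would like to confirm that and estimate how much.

The usual approach is to assign the shift from familiar modifications and compare peak areas, and its weakness is that it treats the base as inert. Trialkylamines can bring along aldehydes, even after distillation, that condense with free peptide amines. With triethylamine this adds 26.016 Da, and you would suppress it by treating the reagent with n-propylamine beforehand.

Your peptide, however, is acetylated at the N-terminus and contains no lysine. It has no free amine to form that Schiff base, and your shift matches one oxygen atom. The usual approach is right here, and you can skip pretreatment.

1. Fragment the earlier peak. Fragments containing methionine should gain 15.995 Da, while the others should be unchanged. A neutral loss of about 64 Da would further support methionine sulfoxide.
2. Inject freshly dissolved standard to see how much oxidation was present before storage.
3. Integrate both chromatographic peaks and divide the oxidized area by their sum.

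Report that fraction as approximate unless you calibrate it, because the two forms may ionize differently.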